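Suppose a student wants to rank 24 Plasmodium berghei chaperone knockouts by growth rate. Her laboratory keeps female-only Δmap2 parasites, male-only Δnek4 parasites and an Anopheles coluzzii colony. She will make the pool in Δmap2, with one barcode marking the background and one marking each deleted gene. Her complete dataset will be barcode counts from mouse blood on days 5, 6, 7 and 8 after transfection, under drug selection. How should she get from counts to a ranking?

Each mutant contributes two barcodes, so the background should supply half the reads. After crossing to Δnek4 in Anopheles coluzzii, the Δmap2 share falls below half and scatters in oocysts and sporozoites. Her samples, however, are all blood from days 5–8, where it stays near 50%.

The remaining reads track the individual mutants. Dividing one gene's reads by all gene barcode reads therefore gives its relative abundance. Dividing that by the previous day's abundance gives its daily growth relative to the pool. She should keep Δmap2 and rank the mutants by those ratios.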